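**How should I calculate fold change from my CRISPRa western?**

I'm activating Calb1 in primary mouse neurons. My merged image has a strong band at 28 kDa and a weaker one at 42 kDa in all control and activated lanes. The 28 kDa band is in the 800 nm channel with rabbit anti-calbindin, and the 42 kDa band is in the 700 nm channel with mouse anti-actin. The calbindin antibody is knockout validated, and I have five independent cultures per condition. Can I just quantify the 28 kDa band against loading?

**Accepted answer**

Yes, you can. Your 42 kDa band is actin, detected by a different antibody in a different channel, so you have just one calbindin band.

You would need more care if the target antibody itself produced several bands. CB1 is an example: following Cnr1 CRISPRa in mouse neurons, the Immunogenes antibody's faint ~45 kDa band can become two to five times stronger while its main ~33 kDa band hardly changes. Using the darkest band or adding them together then masks the effect, and knockout validation offers no protection. Labs don't all see the same thing, so anyone with such a blot should check each band's response in a pilot.

For yours, follow the normal routine. Confirm with diluted lysate that both channels are linear, and use a total-protein stain to check that treatment leaves actin stable. Subtract background, then calculate:

Fold change = (calbindin/actin in the sample) ÷ (mean calbindin/actin in controls).

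Use one value per independent culture, and report the group difference with its uncertainty.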